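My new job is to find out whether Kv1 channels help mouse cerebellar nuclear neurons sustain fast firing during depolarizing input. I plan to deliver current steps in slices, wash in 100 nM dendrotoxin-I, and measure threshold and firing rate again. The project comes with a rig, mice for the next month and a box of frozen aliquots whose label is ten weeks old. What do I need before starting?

Ten weeks in the freezer is what catches my eye. Dendrotoxin aliquots seem to fade over weeks in mouse cerebellar work, even when made correctly. I expect average threshold shifts of only about 1.5 to 4 mV, so I could easily read partial block as no effect. Any null from this box would need a positive control or repetition with fresh toxin.

I'll compare spike averages within each cell, injecting steady current to match the voltage between spikes. Four weeks is only a working cutoff, but I'll dissolve new toxin and book my recordings inside that window.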